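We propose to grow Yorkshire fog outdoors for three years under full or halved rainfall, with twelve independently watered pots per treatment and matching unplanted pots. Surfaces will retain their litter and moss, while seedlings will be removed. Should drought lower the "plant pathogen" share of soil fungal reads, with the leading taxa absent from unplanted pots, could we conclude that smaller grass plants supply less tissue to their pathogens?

Reviewers often query pseudoreplication in rainfall experiments, but these pots are watered independently. I am more troubled by explaining an aggregate through just one of its sources, since the others inflate it and can change on their own. A cell's quickening weight gain at the start of division, for instance, can reflect swelling rather than biosynthesis, possibly because ions enter.

The guild total includes parasites of moss, so it may overstate pressure on the grass. Their decline in dry pots could be mistaken for a shortage of grass tissue.

The conclusion would therefore be premature. One fungus, probably hosted by moss, can generate most of such a response. Seedling removal spares that host, and unplanted pots differ in too many ways to identify it. Please commit to checking the dominant responders' hosts, and to refitting without the top taxon and specialists on other plants. If the effect vanishes, report it as those taxa's response. Tissue supply merits testing if it holds across plausible grass pathogens.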